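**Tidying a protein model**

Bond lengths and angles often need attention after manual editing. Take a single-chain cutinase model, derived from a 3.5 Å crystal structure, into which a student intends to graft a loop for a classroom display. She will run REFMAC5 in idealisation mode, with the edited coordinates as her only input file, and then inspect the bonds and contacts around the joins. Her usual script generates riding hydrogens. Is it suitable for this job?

The script is suitable. Riding hydrogens become a concern when REFMAC5 refines a single-chain protein against diffraction data worse than 3 Å. There they usually raise R free by about half a percentage point, even though they add no refined parameters. The default for that work is to omit them, keep automatic X-ray weighting, and apply homologue restraints followed by a separate jelly-body run.

This student, however, supplies only coordinates. Idealisation adjusts a model to satisfy stereochemical restraints, without comparing it with any reflections. It has no X-ray term to weight and no R free to raise. Whatever causes the penalty in low-resolution refinement, it is a loss of agreement with withheld diffraction data, and that agreement plays no part in making or judging this display. The figure of 3.5 Å merely describes where the starting coordinates came from.

Hydrogens serve their ordinary purpose here, contributing to the contacts that keep neighbouring groups apart. She should run `REFI TYPE IDEAL` with riding hydrogens on, as her script specifies, and inspect the joins as planned.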